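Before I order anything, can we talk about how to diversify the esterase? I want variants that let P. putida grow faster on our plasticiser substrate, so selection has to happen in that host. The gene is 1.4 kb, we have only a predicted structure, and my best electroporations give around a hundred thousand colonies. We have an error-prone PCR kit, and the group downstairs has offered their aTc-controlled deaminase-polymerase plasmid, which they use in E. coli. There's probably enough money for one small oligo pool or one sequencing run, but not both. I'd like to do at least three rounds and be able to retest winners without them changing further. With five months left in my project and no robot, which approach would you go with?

I'd use error-prone PCR with growth selection in putida. It needs no structure, suits your transformation numbers and gives stable winners. The deaminase plasmid makes a narrow range of changes, and its Tet control may be almost fully on in putida without aTc, so winners could keep mutating until recloned. That varies between constructs and labs, so if you borrow it, first test GFP in the same cassette and backbone with and without aTc.

- Aim for two to four nucleotide changes per gene, checking ten clones by Sanger sequencing, and pool several electroporations.
- Select over three to five passages with the plasticiser as sole carbon source, alongside the parent. Use plates if released products feed cheaters.
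- Reclone winning genes into fresh vector and host each round to exclude host adaptation.

Allow a month per round, leaving time to combine mutations and retest. Spend the money on sequencing the selected pools, since an oligo pool only wins once you know which residues to target.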